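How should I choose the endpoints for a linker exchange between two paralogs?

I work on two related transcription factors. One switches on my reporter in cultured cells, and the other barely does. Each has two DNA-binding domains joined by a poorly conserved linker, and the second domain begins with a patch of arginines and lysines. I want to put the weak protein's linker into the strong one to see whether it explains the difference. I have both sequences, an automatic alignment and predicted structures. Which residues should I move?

Most people count back from a conserved position and exchange equal numbers of residues, which goes wrong if the basic patches differ in length. When the donor's patch is longer, its first residue gets counted as linker. Your chimera gains a positive charge beside a DNA-binding element, and the linker takes the blame for any damage. One stray arginine may be enough to make a partly active protein look dead. Alignment software can make the same mistake, so a gapless match is no reassurance.

Choose the endpoints this way, taking most care over steps 2 to 4.

1. Superimpose your models, and start the swap after the last structurally equivalent residue of the upstream domain.
2. Mark the whole run of arginines and lysines in each parent separately, including any that precede the formal domain boundary.
3. Line up the two runs at both ends, putting a gap inside the shorter one.
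4. Stop the donor segment just before the donor's run, and resume at the first residue of the recipient's run. Let the protein's length change if it must.
5. Read across both finished junctions. The patch should have the recipient's sequence, length and charge, with no donor residue extending it.
6. If reasonable alignments disagree about a residue, build the chimera with and without it. A third version with a neutral residue there helps separate charge from spacing.
7. Assay the variants alongside wild type at matched expression. Blame the linker only for the loss that persists across variants. If you disagree with a published swap, compare exact junctions first.

The evidence comes from one paralog pair in mouse cell reprogramming and leaves open whether charge or spacing is responsible. Your own variants will show whether it matters for your proteins. If your patches have equal lengths and clear edges, ordinary counting is fine.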